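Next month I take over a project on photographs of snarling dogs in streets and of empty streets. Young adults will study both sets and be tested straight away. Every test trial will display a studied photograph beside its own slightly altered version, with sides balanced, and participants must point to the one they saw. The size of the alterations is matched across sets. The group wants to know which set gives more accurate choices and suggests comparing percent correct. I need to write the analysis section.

I want to be clear about what counts as a correct answer, because emotional scenes and lookalikes can make that difficult. When young adults take an immediate test in which single scenes are labeled "old," "similar" or "new," there are two ways to credit someone for not accepting a lookalike. Crediting "new" ranks neutral scenes higher, and crediting "similar" ranks emotional scenes higher. With those data I would report both scores and, if they clashed, seek an independent test before choosing a winner.

Our participants, however, will point to one of two pictures. They never decide whether a lookalike deserves "similar" or "new," so answers cannot move between those labels. Whatever produces the reversal in the labeling task, each of our trials has one correct answer and one way to score it. The group's suggestion is right.

I will write the section as follows:

1. Each trial receives a 1 if the participant chooses the studied photograph and a 0 if they choose its altered version.

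2. For each participant, I average those values separately for the dog scenes and the empty streets, then multiply by 100. Guessing gives 50 percent on average.

3. I subtract each person's empty-street accuracy from their dog-scene accuracy. Everyone sees both sets, so the comparison should be paired.

4. I report both mean accuracies, the mean difference and its 95 percent confidence interval, with a paired test.

5. I state the conclusion in terms of what was measured, which is accuracy in picking the original from a pair for these two picture sets.

That answers the group's question with the trials already planned. I will submit the section with percent correct as the outcome.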